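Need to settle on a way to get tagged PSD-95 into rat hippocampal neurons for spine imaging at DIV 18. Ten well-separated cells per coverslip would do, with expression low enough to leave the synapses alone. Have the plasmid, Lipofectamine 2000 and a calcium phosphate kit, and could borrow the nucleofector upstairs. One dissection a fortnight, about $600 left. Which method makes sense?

I'd use calcium phosphate. It gives the sparse labelling you want, is gentle when the precipitate is fine, and costs you nothing more. For coverslips in a 24-well plate:

1. Transfect at DIV 7 to 9. Save the conditioned medium and move the cells into 0.5 mL of warm, serum-free MEM or plain Neurobasal.
2. Use about 1.5 µg of total DNA per well. Try 0.1, 0.25 and 0.5 µg of PSD-95 plasmid, making up the rest with empty vector. Include 0.3 µg of a contrasting cell fill if you have one, so you can see spines independently.
3. Prepare the DNA in 25 µL of 250 mM calcium chloride and add it gradually to 25 µL of 2x HBS, mixing gently. Let it stand as the kit directs, then add it dropwise.
4. Incubate for 45 to 60 minutes, looking for a fine, sandy precipitate. Clumps usually mean a problem with mixing or HBS pH.
5. Dissolve the precipitate for 15 to 20 minutes in wash medium pre-equilibrated in 10% CO2, or wash three times, then return the conditioned medium.
6. At DIV 18, use the lowest dose that gives clear puncta, and skip cells with bright, diffuse dendritic signal.

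Excess PSD-95 enlarges spines and strengthens synapses, so stain one coverslip for total PSD-95 and compare transfected cells with their neighbours. Running all three doses on one dissection should save you a fortnight.

Lipofectamine 2000 is the fallback, and worth trying in a few wells of the same plate, at about 1 µL with 0.5 to 1 µg of total DNA. It is less fussy, but tends to give brighter cells and more toxicity. Nucleofection is better when you need many labelled cells, but it must be done before plating and uses a lot of neurons.

Keep the $600 for now. If even the lowest dose alters spines, spend some on a PSD-95 FingR plasmid from Addgene, which labels the endogenous protein.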